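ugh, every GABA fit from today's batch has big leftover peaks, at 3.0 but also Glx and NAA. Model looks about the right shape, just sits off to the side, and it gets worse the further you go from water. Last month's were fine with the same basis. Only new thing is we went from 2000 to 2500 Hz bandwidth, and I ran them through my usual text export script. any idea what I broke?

My bet is that your export script still assumes 2000 Hz. Plain text often loses the header, so an old value in the script or fit settings gets used silently. That would squeeze every peak towards water, to 80% of its true offset, giving a mismatch that grows with distance. Your raw data should be fine.

To check, measure the gap between NAA and creatine in an exported edit-OFF spectrum, as the fitter displays it. It should be about 1.02 ppm. If it's about 0.81, set the bandwidth to 2500 Hz, or the dwell time to 0.0004 s instead of 0.0005, and re-export. Check any time column the script writes and the fitter's own settings too (DELTAT in LCModel), and confirm the number of points hasn't changed.

If the data spacing is right but the model's peaks are about 25% too far apart, the fitter is treating your 2000 Hz basis as though it were sampled at 2500. Many packages resample the basis automatically, but home-made code may not. Resample it, or simulate it again at 2500 Hz with the same sequence timings. Just relabelling its header won't work.

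If neither matches, read the dwell time from the raw header and look at any downsampling in the script. Siemens twix files, for example, are usually oversampled twofold, so the value you need depends on whether that has been removed. Failing that, bypass the script by converting one scan with spec2nii or loading it straight into Osprey or Gannet. A clean fit there puts the fault in your pipeline.

Don't widen the frequency shift limits, since a shift can't undo a scaling error. Discard today's estimates and rerun from the raw files, because any filtering, alignment or water removal may have used the wrong axis too. Then have the script read dwell time from each header, and run one of last month's scans through to confirm its result is unchanged.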